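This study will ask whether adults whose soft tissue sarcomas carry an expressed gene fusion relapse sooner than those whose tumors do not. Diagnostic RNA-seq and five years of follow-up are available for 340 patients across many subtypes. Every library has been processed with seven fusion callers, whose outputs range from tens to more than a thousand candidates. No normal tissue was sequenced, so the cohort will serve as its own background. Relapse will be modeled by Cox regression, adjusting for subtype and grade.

Fusion status will be assigned by caller agreement first and recurrence second. Counting reports from any caller would let one program's false positives push a real fusion over the recurrence limit, placing its carriers in the negative group and distorting the hazard ratio.

We will record the supporting callers for every harmonized, unordered gene pair in every patient, initially requiring three. A pair's frequency will be the number of patients reaching three votes in one sample, divided by 340. The exclusion limit will start at 10% and be raised unless it comfortably exceeds the commonest driver's prevalence. Frequencies for individual callers will identify shared errors and votes to discount.

Candidates will need four reads from at least one caller, and likely read-throughs between same-strand genes under 200 kb apart will be excluded. Established pathogenic pairs will bypass filtering with two votes and receive manual review with one. Events that few callers detect will be assessed separately.

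Because the frequency rule rests mainly on reasoning, we will test it before unblinding outcomes. Diluted controls and confirmed cases, each omitted from its own background, will be run with and without the bypass, and every loss traced to its step.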